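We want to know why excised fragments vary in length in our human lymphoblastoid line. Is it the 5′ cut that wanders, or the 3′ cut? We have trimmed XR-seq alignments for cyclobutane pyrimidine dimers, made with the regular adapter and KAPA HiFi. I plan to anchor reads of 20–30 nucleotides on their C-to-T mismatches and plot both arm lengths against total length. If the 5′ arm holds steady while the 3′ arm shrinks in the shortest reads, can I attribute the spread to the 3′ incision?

What catches my eye is that your conclusion would rest on the shortest reads. In human dimer libraries, those of about 20–24 nucleotides are followed in the genome by the adapter's first three bases at far above the chance rate. This likely reflects PCR mispriming, with real insert sequence then removed as adapter. A read shortened that way keeps its 5′ arm, loses part of its 3′ arm and still maps well. That is exactly the pattern you propose to interpret as a wandering incision.

Raising your lower length limit won't settle it. Genuine fragments start at around 22 nucleotides, so you would be cutting into the very variation you want to explain. Here is what I would do.

1. Take the first three bases of your 3′ adapter, as they would appear in an untrimmed read.
2. For every alignment, get the three genomic bases that would come next if the read continued. On the minus strand, this means stepping toward lower coordinates and complementing each base.
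3. Throw out all reads where the two triplets agree, across your entire length range. This step matters most. Don't lengthen them by three bases instead, because a match doesn't tell you where an individual fragment really ended.
4. If you compare cut-site sequences with control positions, remove matching controls as well, since coincidental matches have now gone from your reads.
5. Rebuild the length histogram. For each remaining read with a lesion mismatch, count the bases on either side of it, so that total length equals the 5′ arm plus the 3′ arm plus one.
6. Plot each arm against total length and see which changes more.

You will lose a substantial part of the anomalous short population, but not all of it. Regard a residual group with tiny 3′ arms and flanks matching the adapter's first two bases as questionable. Decide which incision drives the spread from the rebuilt plots.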